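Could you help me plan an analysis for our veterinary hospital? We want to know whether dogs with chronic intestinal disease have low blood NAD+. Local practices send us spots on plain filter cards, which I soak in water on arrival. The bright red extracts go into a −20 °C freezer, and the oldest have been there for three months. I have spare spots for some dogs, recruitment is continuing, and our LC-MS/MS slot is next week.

Running those tubes and taking the numbers at face value could label depleted dogs as normal. NAD+ is lost while blood sits on a card, yet it can increase by half or nearly triple in a water extract at −20 °C. The probable source is enzymes acting on related metabolites. The red colour tells you that protein has eluted, so active enzymes may be present too.

1. Change the handling of incoming samples today. Elute in water containing labelled NAD+ as the internal standard. Unless you can analyse immediately, add 100 µL of acetonitrile to each 50 µL of eluate before it enters the freezer. Reaching 67% at this stage prevents the increase.
2. Do not use the existing extracts to rule out deficiency. Each reads approximately the true level × card retention × uncorrected recovery × fold change in storage. That last term is too erratic for a common correction, and adding solvent or recalibrating now will not remove it.
3. Send the practices guanidinium-coated cards, such as DMPK-B, which also guard against the increase. Detergent-coated cards are not a substitute. Ask for refrigeration and quick delivery, since even a chilled guanidinium card loses around a fifth in a month.
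4. Use next week's slot to begin validation. What is known rests on a little healthy human blood, so the size of the effect in dogs is uncertain. Take fresh blood from several dogs, including some likely to be low, and measure starting values. Store cards and extracts separately for your real durations, keeping both water and acetonitrile aliquots.
5. Work out 100 × stored concentration / initial concentration for each condition. Fail anything above 115% as well as anything below 85%.
6. Extract some of the same liquid blood immediately and compare it with the full card workflow, paying most attention to values near your cutoff.
7. Re-extract the spare spots only if their storage history passes. Plain cards posted warm probably won't, so plan to recall those dogs.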